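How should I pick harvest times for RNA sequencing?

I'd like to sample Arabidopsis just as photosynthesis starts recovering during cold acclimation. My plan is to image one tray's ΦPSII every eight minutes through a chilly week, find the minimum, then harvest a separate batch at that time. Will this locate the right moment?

It might locate a minimum that your unimaged batch doesn't share. Preliminary evidence suggests that saturating-pulse measurements repeated more often than hourly substantially inhibit cold-treated Arabidopsis, for unknown reasons.

Run the pilot hourly, alongside a matched tray receiving the same cold and light without daytime pulses or dark breaks. Check both for predawn Fv/Fm, final ΦPSII and growth. Should the imaged tray do worse, try a longer interval and recheck. Eight-minute sampling needs its own clean comparison. Choose harvest times from a schedule that leaves no detectable penalty.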